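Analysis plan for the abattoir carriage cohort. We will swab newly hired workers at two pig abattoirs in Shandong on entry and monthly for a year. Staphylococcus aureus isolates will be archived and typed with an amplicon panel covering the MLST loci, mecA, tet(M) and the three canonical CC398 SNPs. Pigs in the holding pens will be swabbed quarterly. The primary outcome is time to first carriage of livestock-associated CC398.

Because these workers handle Chinese pigs, the panel may miss many outcome events. Its SNPs and tet(M) target the classic livestock lineage, whereas China's separate animal-adapted clade, which includes pig MRSA, types as human. We will therefore define the outcome by genome placement.

We will sequence CC398 from workers and pen pigs regardless of methicillin susceptibility. A recombination-masked core-genome tree will combine these with international references and regional animal, farm worker and patient genomes. Host, SCCmec, resistance genes, scn, chp and sak will be mapped onto every clade.

An event will be first carriage of either livestock lineage. Classic isolates must belong to the clade with livestock SNPs. Regional isolates must have supported membership of the Chinese animal clade and lack a complete immune evasion cluster, with tet(L) as corroboration. No single gene will decide a call. Isolates in human clades will not count, and unresolved isolates will be analysed both ways.

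The regional clade's frequency is poorly known, so we will use the pen swabs to check which lineages workers encounter.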